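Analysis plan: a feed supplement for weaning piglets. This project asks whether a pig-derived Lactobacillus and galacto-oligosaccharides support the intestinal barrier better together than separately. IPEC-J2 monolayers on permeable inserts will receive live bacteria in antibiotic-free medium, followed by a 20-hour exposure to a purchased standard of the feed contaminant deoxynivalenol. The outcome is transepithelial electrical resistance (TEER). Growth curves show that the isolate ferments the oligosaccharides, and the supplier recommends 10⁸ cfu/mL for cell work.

The usual design fixes one dense inoculum that unchallenged cells tolerate, but this can miss the effect entirely. In overnight assays, synergy can peak near 10⁵ cfu/mL and vanish above 10⁷, and an excessive dose may lower TEER only under challenge. Large inocula also grow dense without oligosaccharides, which may erase the pairing's advantage. We will therefore proceed as follows.

1. Calibrate the challenge to leave about 20% of baseline TEER, and select an oligosaccharide concentration giving under 10% protection alone.
2. Wash the bacteria free of MRS broth, which can itself protect. Check whether 20% MRS protects against this challenge, and establish another positive reference if it does not.
3. Prepare 10⁵ cfu/mL and tenfold steps around it, spanning 10³ to 10⁸, with and without oligosaccharides. Bacteria alone may favor a much higher dose, so they will not guide selection.
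4. Record baseline TEER, apply treatments directly to the cells, and challenge two hours later. Include challenged wells with no treatment, oligosaccharides only, and the reference.
5. At 20 hours, calculate R as final TEER divided by baseline. Percent protection is 100 × (R_test − R_challenge)/(R_reference − R_challenge).
6. At each inoculum, subtract both separate protections from the combined protection. Select the largest excess, extending the range if it lies at an edge.
7. Record final counts, pH and epithelial viability. Neither acidity nor unchallenged TEER will determine the dose, since protective cultures can reach pH 5. We will add no extra buffer.
8. Repeat independently, adding controls of pH-matched lactic acid, killed bacteria with oligosaccharides, and live bacteria with lactose.

The starting density rests on limited evidence from human cells with a different sugar and challenge. Our own series will establish where the peak lies for this isolate, if there is one.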